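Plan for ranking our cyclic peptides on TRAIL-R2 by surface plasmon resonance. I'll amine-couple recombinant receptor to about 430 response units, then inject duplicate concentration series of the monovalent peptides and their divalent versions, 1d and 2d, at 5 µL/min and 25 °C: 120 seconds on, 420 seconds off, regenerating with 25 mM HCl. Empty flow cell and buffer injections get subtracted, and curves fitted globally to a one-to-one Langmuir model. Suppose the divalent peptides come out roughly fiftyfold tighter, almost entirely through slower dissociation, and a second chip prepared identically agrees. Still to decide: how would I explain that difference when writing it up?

I'll describe the difference as a roughly fiftyfold gain in apparent affinity on this surface, most likely from avidity. It does not show that either binding ring has a higher intrinsic affinity.

Could 1d and 2d really reach two receptors here, making the one-to-one model inappropriate? At 430 response units there is roughly 0.4 ng of protein per square millimetre, which puts receptors a few tens of nanometres apart at most on average. Uneven coupling and flexible dextran bring many much closer, and an Fc fusion would supply them already paired. Bridging is therefore quite plausible. When one ring releases, the other holds it nearby to rebind, producing exactly the slower dissociation seen. The fitted off-rate then combines several steps and depends on the surface. Rebinding at only 5 µL/min could slow it further.

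The second chip shows reproducibility, but it has the same receptor density and cannot test this explanation.

I'll report the monovalent values as one-to-one constants if their residuals support it, and label the divalent values as apparent, giving the density and flow rate. To test the mechanism, I'll repeat at several lower densities of monomeric receptor and at 30 µL/min or more. Bridging predicts that the advantage will shrink as receptors become sparser. I won't present the fiftyfold figure as applying in solution or on cells.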